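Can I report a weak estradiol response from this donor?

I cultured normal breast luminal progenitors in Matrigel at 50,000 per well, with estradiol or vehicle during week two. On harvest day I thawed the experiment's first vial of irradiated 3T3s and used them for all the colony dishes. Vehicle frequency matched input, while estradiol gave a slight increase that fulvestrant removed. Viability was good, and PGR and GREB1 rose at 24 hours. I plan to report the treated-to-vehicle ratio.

Best answer: Yes, report it as measured. Divide colonies by epithelial cells plated in each arm, take the ratio, and show the variation between gels. Describe it as this donor's change in frequency, since a claim about total progenitors also needs cell recovery.

A small effect would be suspect if fibroblasts had been inside the Matrigel cultures. They boost progenitors by themselves and can hide most of a hormone-driven doubling, in which case you would repeat with densely seeded progenitors alone. Your 3T3s were frozen until harvest, so you have already done that comparison. The unchanged vehicle frequency agrees, and feeders in the final dishes are standard.

Your expression results also support active signaling. Ideally, read H19 and ESR1 alongside PGR and GREB1 at 24 hours, with treatment day seven as an optional extra. Your PGR rise is the usual outcome, although flat PGR and TFF1 would not alone have invalidated the culture.

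Labs see mixed responses and the expected size is uncertain, so check further donors before generalizing.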